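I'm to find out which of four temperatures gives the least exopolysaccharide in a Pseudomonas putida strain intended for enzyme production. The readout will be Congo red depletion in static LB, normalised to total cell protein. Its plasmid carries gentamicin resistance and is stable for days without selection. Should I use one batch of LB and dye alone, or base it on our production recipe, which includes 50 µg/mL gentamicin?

The obvious objection to the simpler medium is plasmid loss, but this plasmid's stability takes care of that. I'm more bothered that I'll be measuring by difference. Whatever else removes the indicator gets added to my answer, and that matters most at the low end, exactly where I'm looking. It reminds me of germ-free mice, whose leanness can be missed because scanners mistake some gut contents for fat.

My false fat would be insoluble dye. Gentamicin can precipitate Congo red, and a supernatant reading can't tell that from binding. I might reject the best temperature because its cultures still appeared to make polysaccharide. Nor can I assume that a sterile tube would precipitate the same amount as a culture.

I'll use LB and dye alone. The overnight keeps its gentamicin, and then I'll pellet it, resuspend in plain LB, and inoculate at OD600 0.05 into 40 µg/mL Congo red. Each temperature will have its own cell-free dye tube and dye-free culture, and gentamicin stays out of those too.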